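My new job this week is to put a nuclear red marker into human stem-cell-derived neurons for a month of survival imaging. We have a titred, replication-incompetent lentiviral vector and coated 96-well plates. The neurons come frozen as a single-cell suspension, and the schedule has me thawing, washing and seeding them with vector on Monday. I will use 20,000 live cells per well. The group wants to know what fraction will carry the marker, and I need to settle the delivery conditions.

I should first ask whether anything will stand between these cells and the vector. Neurons left to mature in a dish accumulate a matrix rich in hyaluronan, which seems to hinder lentiviral access. If I were treating an established network, I would consider adding fresh hyaluronidase at 10–30 U/mL with the vector and keeping it there for two days or more.

Monday's cells, though, will be a washed suspension of single cells. They will meet the vector before they have assembled a surrounding matrix. Digestion has no barrier to remove, so plain transduction is the right choice.

I will thaw and wash according to the supplier's instructions, then count viable cells. Since this vector is new to these neurons, I will try multiplicities of 2, 5 and 10 in triplicate. At 20,000 cells per well, those require 40,000, 100,000 and 200,000 transducing units. Dividing each figure by the titre in units per microlitre gives me the volume to pipette.

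Working in the biosafety cabinet, I will mix the vector gently into the suspension and seed equal volumes. Three more wells will get cells only. I will not use Polybrene, given how poorly neurons tolerate it. Medium changes will follow the supplier's schedule.

On the third and seventh days, I will check spare wells with Hoechst and a green dead-cell stain, since propidium iodide would overlap with my red marker. On the seventh, I will also fix a set, identify neurons by immunostaining, and calculate the share with red nuclei. The wells without vector will set the fluorescence threshold.

For the long experiment, I will take the smallest dose that labels enough neurons to track while leaving survival similar to the controls.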